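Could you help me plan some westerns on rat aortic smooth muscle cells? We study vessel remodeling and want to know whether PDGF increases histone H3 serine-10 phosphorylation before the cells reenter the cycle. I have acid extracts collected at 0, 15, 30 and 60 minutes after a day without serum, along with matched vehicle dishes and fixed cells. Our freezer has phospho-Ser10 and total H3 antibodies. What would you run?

Order one more antibody before using those extracts, against the combined H3K9me2S10ph epitope. Dimethylation of lysine 9 blocks many ordinary phospho-Ser10 antibodies, and in EGF-treated human fibroblasts the methylated tails carry the detectable increase. Your stock reagent could give a flat time course in responding cells.

Begin with dot blots of unmodified, K9me2, S10ph and K9me2S10ph peptides at 0.5 and 1 µg. Accept the new antibody only if it recognizes the last peptide alone. Test your old one too, to learn whether it tolerates the methyl groups.

Next, blot every time point for both marks and total H3, blocking with BSA and staying within each antibody's linear range. Express each mark relative to H3, then relative to the matched vehicle mean. Use the fixed cells to compare cell cycle profiles, since extra mitoses would inflate the signal.

Evidence across labs is mixed, and rat muscle may favor either form. Plot the two curves separately to find out, and call phosphorylation unchanged only after examining both.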